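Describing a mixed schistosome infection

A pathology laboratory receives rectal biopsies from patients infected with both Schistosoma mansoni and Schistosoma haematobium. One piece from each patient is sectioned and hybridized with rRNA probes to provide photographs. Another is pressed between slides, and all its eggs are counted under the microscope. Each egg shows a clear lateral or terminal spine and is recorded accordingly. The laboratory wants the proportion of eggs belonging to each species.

Shares calculated hastily from probe-labelled parasites would favour whichever species was detected better. Even well-controlled species probes can miss targets in co-infected tissue, so their combined count must be compared with genus-wide staining of an adjacent section, and any deficit left unassigned. Here the probes supply only the pictures. The numbers come from direct inspection, with every egg identified by its spine, and the usual calculation therefore holds. Divide the lateral-spined count by the total to obtain the S. mansoni share of that biopsy. The remainder belongs to S. haematobium.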